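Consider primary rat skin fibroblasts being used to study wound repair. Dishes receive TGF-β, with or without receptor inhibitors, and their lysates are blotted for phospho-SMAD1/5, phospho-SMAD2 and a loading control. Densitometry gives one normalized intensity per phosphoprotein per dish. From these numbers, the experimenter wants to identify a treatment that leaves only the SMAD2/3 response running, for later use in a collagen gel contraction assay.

Write a band's intensity as I = U + S, where U is the unstimulated level and S is the ligand-induced signal. If TGF-β alone gives intensity T, the fraction surviving treatment is

R = (I − U) / (T − U).

We seek R ≈ 0 for SMAD1/5 and R ≈ 1 for SMAD2. Because the SMAD1/5 response often fades, first find its peak, generally near one hour, and measure there.

Now consider where S comes from. TGFBR1 phosphorylates SMAD2 and activates ACVR1, which phosphorylates SMAD1/5. If ACVR1's kinase were the only route, 1 µM LDN-193189 should erase the signal, as it does after BMP4. After TGF-β, however, some persists. Thus S = A + B, where A is removed by the drug and B survives. B might reflect TGFBR1 acting on SMAD1/5 docked at inhibited ACVR1. That is a hypothesis, and B has no established size, so it must be measured. Ignoring it risks undervaluing the pathway.

Both terms depend on TGFBR1, but so does phospho-SMAD2, which rules out a full 10 µM dose of SB-431542. The solution lies in unequal sensitivity: as TGFBR1 is inhibited, SMAD1/5 phosphorylation falls first. Hence use 1 µM LDN-193189 to remove A, together with 0.125–0.25 µM SB-431542 to remove B.

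The required dishes follow directly. Unstimulated and TGF-β-plus-vehicle dishes supply U and T. TGF-β with each single drug, the pair, and 10 µM SB-431542 supplies the values of I. BMP4 with and without LDN-193189 distinguishes a real B from inactive drug. Since the doses originate in a few human and mouse mammary lines, titrate SB-431542 in these fibroblasts and keep the lowest paired dose meeting both targets.

Downstream, ID1 and ID3 induction should largely disappear while JUNB induction remains. Reduced JUNB calls for less SB-431542. Blocked contraction would not imply R = 0, since partial inhibition might suffice. Confirm any such phenotype by deleting SMAD1 and SMAD5 where practical, as knockdown can leave enough protein to function.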